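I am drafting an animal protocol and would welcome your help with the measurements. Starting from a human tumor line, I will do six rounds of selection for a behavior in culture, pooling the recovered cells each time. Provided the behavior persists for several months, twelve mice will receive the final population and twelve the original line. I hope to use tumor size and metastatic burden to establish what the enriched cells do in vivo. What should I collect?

Above all, collect a sample of the injected batch and a piece of every lesion you will interpret. Months of stable behavior do not exclude a large population genetically resembling your original line. Such cells produce nearly all tumors from invasion-selected MDA-MB-231, and yours could be another such case. Size and burden alone would not tell you.

Start by finding a marker that tells the enriched cells from the parental-like ones. A ploidy difference lets you use DNA content. In the absence of any natural marker, I would try barcoding characterized clones. Determine the shares on injection day, and again in each tumor and metastasis.

To read DNA content, mince the tissue and dissociate it in 0.1 M citric acid containing 0.5% Tween-20. Pass it through a 50 µm filter, add six volumes of 5 µM DAPI in 0.4 M Na2HPO4, and run it on a flow cytometer. Divide each G1 peak position by the position for diploid human lymphocytes. Remove doublets and mouse stroma from the analysis, taking care because tumor populations can sit below the lymphocytes just as mouse cells do. Treat shifts within the coefficient of variation, around 2–4%, as noise.

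A peak in the expected place does not guarantee a pure population. Confirm ancestry by sorting the distinct peaks, finding a copy-number difference between them, and testing the tumors for it.

You may find the enriched cells depleted. If they are inherently poor at forming tumors, they should also struggle alone, which the mixed injection cannot show. A reasonable first approach to that question is to purify or clone them, confirm the behavior again, and give them their own group of mice.

Write into the protocol that each lesion will be assigned only to the populations recovered, and that lesions without composition data will be attributed to the line with their cellular source unknown.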